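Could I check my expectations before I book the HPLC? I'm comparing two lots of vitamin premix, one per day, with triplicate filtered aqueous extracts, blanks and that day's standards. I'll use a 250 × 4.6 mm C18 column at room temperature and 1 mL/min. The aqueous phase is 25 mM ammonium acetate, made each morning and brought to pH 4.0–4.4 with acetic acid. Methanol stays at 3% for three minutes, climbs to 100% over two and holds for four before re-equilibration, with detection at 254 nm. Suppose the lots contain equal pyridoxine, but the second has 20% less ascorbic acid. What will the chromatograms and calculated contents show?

Let's start with pH, since ascorbic acid's pKa is about 4.2. Across your range it goes from roughly 40% to 60% ionised, while pyridoxine, with a pKa near 5, stays mostly cationic. Retention and response at 254 nm can therefore shift between days, but each day's standards shift with the samples. To mislead us, the peaks would have to merge. With a void time near 2.5 minutes, we expect ascorbic acid at roughly 3–4 minutes and pyridoxine a few minutes later, so shifts of tenths of a minute won't do that. A typical injection carries only nanomoles of vitamin against 25 micromoles of buffer per millilitre, so peak shape should hold too.

We could also lose ascorbic acid to oxidation. Hiding or mimicking the difference would take about 20% extra loss on one day, which is unlikely with fresh extracts handled alike, kept cool and injected promptly.

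So we should see two separated peaks, with slightly different retention times and raw areas on the two days. Against each day's standards, pyridoxine should come out equal and the second lot's ascorbic acid about 20% lower, within a few percent. Go ahead and book it.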